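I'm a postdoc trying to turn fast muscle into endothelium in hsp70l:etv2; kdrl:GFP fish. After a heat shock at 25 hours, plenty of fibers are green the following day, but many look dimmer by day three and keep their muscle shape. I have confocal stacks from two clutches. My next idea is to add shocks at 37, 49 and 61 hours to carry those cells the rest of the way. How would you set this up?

Etv2 normally peaks at specification and then falls, so a dimming fiber is not necessarily short of it. It may be reverting or dying. Your four shocks should leave essentially no ectopic GFP, even though kdrl is a direct target.

1. Divide a clutch into groups given one, two or four shocks, each for 30 minutes at 38.5°C. Start at 25 hours and keep your spacing. Heat siblings without the etv2 transgene identically.
2. Image everything at 72 hours, recording green fibers, intersomitic vessel signal and cardiac edema. Expect fibers after one or two shocks, and weakened native signal with edema after four.
3. Follow individual dimming cells, stain some embryos for apoptosis, and reimage others a day later.
4. Confirm conversion with a muscle lineage label and perfusion. Only a few percent of fibers will join working vessels, and their survival depends on VEGF signaling, so investigate that next.

Keep one shock as your default. The loss after repeated shocks is known only qualitatively, which makes your own comparison worthwhile.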